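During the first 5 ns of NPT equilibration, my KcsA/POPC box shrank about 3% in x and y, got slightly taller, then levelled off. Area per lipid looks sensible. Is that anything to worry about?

No, that is normal equilibration. A 3% contraction in x and y is about 6% in area, which is unremarkable for a freshly built membrane as the lipids pack against each other and the protein. The box gets taller because the system is nearly incompressible, so a smaller area is offset by extra height. A plateau with a sensible area per lipid is what you want to see.

I would carry on as follows:

1. Keep semi-isotropic pressure coupling at 1 bar, with the temperature around 303 to 310 K. If you equilibrated with Berendsen, switch to C-rescale or Parrinello-Rahman for production so that the volume fluctuations are correct.

2. Release any remaining protein restraints in stages, with the backbone and selectivity filter last. A small further change in box size as they come off is expected.

3. Allow roughly 50 to 100 ns before collecting data, since lipids around a protein settle more slowly than the box does. Fluctuations of a percent or so in x and y are fine, provided there is no sustained drift.

4. Check the bilayer once more at the end. For POPC, expect about 0.63 to 0.68 nm² per lipid after subtracting the protein's cross-section, and a phosphate-to-phosphate thickness of about 3.8 to 3.9 nm away from the protein.

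With KcsA, it is also worth confirming that the filter keeps its potassium ions and that its carbonyls still point towards the pore axis as the restraints come off, because an emptied filter can distort while the box looks perfectly healthy.

If you plan to apply an electric field, calculate it from the equilibrated box height, since the voltage is the field multiplied by the full box length in z.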